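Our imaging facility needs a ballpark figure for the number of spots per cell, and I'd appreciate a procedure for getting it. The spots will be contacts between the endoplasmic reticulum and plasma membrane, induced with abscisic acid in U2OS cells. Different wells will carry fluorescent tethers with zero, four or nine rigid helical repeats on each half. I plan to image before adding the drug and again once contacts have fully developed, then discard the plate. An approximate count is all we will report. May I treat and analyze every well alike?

You may. The spacer would need attention if you were measuring area or scheduling a washout, because in U2OS cells longer rigid spacers produce contacts that appear faster, become bigger and linger after the drug is removed. However, these three tethers give roughly the same number of contacts in those cells, and a rough number is your only readout. An ordinary spot count will do.

1. Seed and transfect all wells by your standard procedure, including the usual vehicle well.

2. Choose healthy cells that express both halves of the tether. Pick them before induction so that the response does not influence your selection, and save their stage positions.

3. Focus on the membrane next to the coverslip and take the starting images. Set the exposure low enough that bright patches will not saturate later.

4. Add your normal dose of abscisic acid to the test wells. Once contacts have fully developed, revisit the saved positions with the same acquisition settings.

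5. Outline each cell in the plasma membrane channel. Apply a top-hat filter to remove diffuse background, choosing a filter element wider than the patches you want to keep.

6. Threshold by Otsu's method, then tidy the mask with morphological operations that remove isolated pixels and fill small holes. Process every well with this one pipeline.

7. Count the connected objects inside each outline. Subtract the starting count from the final count to estimate how many contacts were induced, and keep the total too in case the facility wants all visible spots.

8. Summarize the counts as a median and range, rounded to suit an approximate answer. Note the constructs and number of cells alongside them.

Run the whole plate on one schedule and send the facility that estimate.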